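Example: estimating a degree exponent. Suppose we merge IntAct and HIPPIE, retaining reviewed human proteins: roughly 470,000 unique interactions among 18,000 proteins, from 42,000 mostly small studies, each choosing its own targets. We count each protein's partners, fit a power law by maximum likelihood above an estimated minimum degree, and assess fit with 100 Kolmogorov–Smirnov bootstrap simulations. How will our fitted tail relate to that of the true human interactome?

Follow an interaction into your table: someone has to choose one of its proteins, test the pair, detect it and publish it, and a curator has to record it. The first step is very uneven. Proteins such as p53 are tested again and again, while many others appear only as occasional prey. Their untested interactions are left behind, and your count treats them as absent.

Merging then compounds this. Removing duplicates collapses repeated findings, but each new experiment can add different false positives or indirect complex partners. True partners eventually saturate while spurious ones keep accumulating. As a rough illustration, five new spurious partners per experiment over 200 experiments would give 1,000, against your mean degree of about 52. Research attention varies by orders of magnitude and is itself heavy-tailed, so it is large enough to generate your tail even if true degrees are fairly uniform.

The bootstrap cannot detect this, because it only asks whether the recorded counts are compatible with a power law. More simulations would sharpen the p-value without removing the bias.

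You will probably get a heavy tail, possibly an acceptable power law, but its exponent will describe the literature's sampling combined with biology. It neither estimates the true exponent nor establishes that one exists. I would report it as a property of the merged database, plot degree against times used as bait, compare with a systematic screen such as HuRI, and simulate your bait usage and plausible error rates on both Poisson and power-law networks to see whether the two can be distinguished.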